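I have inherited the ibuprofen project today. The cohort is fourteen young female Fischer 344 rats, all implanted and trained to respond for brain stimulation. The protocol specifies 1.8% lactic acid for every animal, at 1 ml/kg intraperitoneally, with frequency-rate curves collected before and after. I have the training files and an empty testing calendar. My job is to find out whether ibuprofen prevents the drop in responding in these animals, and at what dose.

A hasty result from this assay could call a drug male-specific when the males had simply faced a milder challenge. That risk arises when both sexes get one concentration. Females of this strain can need only a third as much, about 1.8% against 5.4%, and the male concentration may suppress them for two weeks or longer.

Do I need to match concentrations between groups, then? My rats are all female, of one strain and age group, and each serves as her own control. There is no second sex to match, and 1.8% is in the expected range. I will keep the single concentration and proceed normally.

1. I will fit sigmoid curves to get maximal rate, Rmax, and the frequency giving half of it, EF50. Both must stay within 15% of their means for five sessions.
2. I will counterbalance vehicle and the ibuprofen doses before acid, adding acid-free sessions to detect effects of ibuprofen alone.
3. I will include ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid, as the positive control. It should mainly restore Rmax.
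4. For every session, I will compute Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive numbers indicate depression. I need both because Rmax can fall while EF50 holds still.
5. I will confirm that each rat is back at her original baseline before her next test.
6. I will compare doses with vehicle in a repeated-measures model and report the effects with confidence intervals.

Results from other labs are mixed, so the expected effect of 1.8% needs checking here. The sessions with vehicle plus acid will show whether depression is clear but partial, without any extra experiment. My conclusion will concern ibuprofen in females at this acid strength. I can start filling in the calendar.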